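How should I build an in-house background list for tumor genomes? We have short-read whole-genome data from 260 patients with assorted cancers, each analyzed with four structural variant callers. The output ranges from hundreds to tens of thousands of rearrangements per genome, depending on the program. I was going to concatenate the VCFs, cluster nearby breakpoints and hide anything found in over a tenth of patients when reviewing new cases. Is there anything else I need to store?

Store which callers reported each event in each patient. After plain concatenation, your most prolific program sets the frequencies. If it often miscalls a junction, you will hide that junction even in the patient who really has it and in whom all four programs find it.

Cluster the breakpoints with caller labels attached. Require agreement within each genome first, trying two callers and tuning against confirmed rearrangements. For each event, divide the number of past patients who meet that requirement by 260. Apply your 10% limit to this figure, after checking that no real driver comes near it.

Keep a separate frequency for each program too. When only one sees an event constantly, discount its vote and judge the remaining support. Look at who is agreeing, since two noisy programs can share a mistake. Protect known pathogenic events with two votes, and manually review those with one, along with event types that few of your programs detect.

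This reasoning is carried over from RNA fusion calling, so test it. Run confirmed cases with their own entries removed from the background, with and without that protection, and see where any are lost.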